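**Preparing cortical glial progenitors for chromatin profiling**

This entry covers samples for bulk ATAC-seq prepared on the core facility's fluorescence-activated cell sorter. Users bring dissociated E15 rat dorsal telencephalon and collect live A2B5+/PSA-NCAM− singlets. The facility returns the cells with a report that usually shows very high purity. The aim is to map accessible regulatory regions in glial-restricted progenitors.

Culture the sorted cells for about seven days before isolating nuclei. Most are initially neurons sharing both gating characteristics, so tighter gates cannot help.

1. Plate on fibronectin/laminin at 37°C in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, because this sustains progenitors while neurons die.
2. Passage twice and discard floaters, because neurons attach less firmly.
3. Require zero βIII-tubulin+ cells among 300 in a spare well, because this procedure has had limited validation.
4. Match harvest times and label samples as culture-expanded, because growth may alter chromatin.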